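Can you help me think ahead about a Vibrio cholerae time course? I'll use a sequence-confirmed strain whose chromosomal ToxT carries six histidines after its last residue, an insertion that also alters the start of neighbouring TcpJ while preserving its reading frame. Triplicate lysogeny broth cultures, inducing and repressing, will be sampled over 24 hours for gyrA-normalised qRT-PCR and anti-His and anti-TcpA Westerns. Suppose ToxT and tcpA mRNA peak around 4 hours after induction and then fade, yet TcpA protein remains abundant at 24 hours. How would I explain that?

The altered start of TcpJ catches my eye, because TcpJ is the peptidase that removes TcpA's leader before pilus assembly. Could the late signal be unprocessed pilin stuck in the cell? That would require a small, in-frame change to disable the enzyme, and the precursor would show on your existing blot as a band roughly 2–3 kDa larger. More to the point, normally processed TcpA is also expected to outlast its message, so you need no defect to explain persistence. The rise in tcpA mRNA likewise indicates that tagged ToxT is activating its target.

The explanation is the different lifetimes of message and protein. Bacterial mRNAs generally last minutes, so tcpA mRNA reports recent transcription. As cultures approach stationary phase, ToxT production falls, existing ToxT is degraded, and the message follows it down. TcpA is a stable structural protein, particularly once assembled into pili, which largely pellet with the cells. After 4 hours in lysogeny broth, typically only a few doublings remain, so dilution is limited, and residual synthesis during the decline offsets some of it.

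I would describe the result as a transient burst of ToxT-driven tcpA transcription followed by persistence of the accumulated pilin. Abundant TcpA at 24 hours reflects that earlier production and does not require continuing ToxT activity or a second activator.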